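Brain imagers naturally assume that their software examines the whole cortex. But its brightness requirement can exclude tissue darkened by EEG recording gear, probably the cables, and one affected participant can erase a region for the entire group. Recruiting more people will not bring it back.

More data cannot rescue unusual cases that a rigid filter turns away at the entrance.

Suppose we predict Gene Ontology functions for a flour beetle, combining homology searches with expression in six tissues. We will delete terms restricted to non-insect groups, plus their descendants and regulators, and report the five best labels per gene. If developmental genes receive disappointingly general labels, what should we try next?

Sampling more tissues would be like recruiting more participants. One forbidden heading, like one dark scan, can remove a whole region, making known functions seem unpredictable. In plants, deleting below animal-centred terms does remove curated biology. Whether vertebrate-centred terms do the same to insects needs checking, so compare the deleted list with experimental insect annotations.

If it contains real functions, construct the label set from those annotations across all insects, with insect-only terms and ancestors added. Treat constraint conflicts as cases for individual review. Rather than discarding a prediction outside the set, report its most specific allowed ancestor on each upward path, as a hypothesis.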